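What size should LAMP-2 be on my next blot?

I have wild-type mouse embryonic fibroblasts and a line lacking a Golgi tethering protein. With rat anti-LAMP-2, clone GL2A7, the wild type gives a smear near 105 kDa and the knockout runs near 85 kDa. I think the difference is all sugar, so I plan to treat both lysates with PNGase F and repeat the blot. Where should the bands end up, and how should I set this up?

Best answer: With GL2A7, expect both digested lanes to be blank. The protein should fall to roughly 40-50 kDa, but this clone has been reported to stop detecting it after PNGase F. Its epitope may depend on a glycan, or it may be disrupted when the enzyme converts glycosylated asparagine to aspartate. The mechanism is untested, the evidence is limited, and labs' results are mixed, so check it on your lysates.

1. Get a LAMP-2 antibody validated on the deglycosylated mouse protein. This choice decides whether you can answer your question. An antibody against the unglycosylated cytoplasmic tail is a good candidate, provided it recognizes an isoform your cells express.
2. Estimate the product at 0.11 kDa per residue of mature polypeptide. About 390 residues gives 43 kDa, and remaining O-glycans can add to that.
3. Split each lysate in two. Denature and incubate the halves identically, adding PNGase F to only one. The other is your mock.
4. Run all four samples on replicate blots. Probe one with the new antibody and one with GL2A7.
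5. Probe the same reactions for LAMP-1 with C54H11, which has detected its mouse target after digestion.

Read the controls first. If GL2A7 gives a normal mock band and an empty digest while LAMP-1 is strong and shifted, lost recognition is the likely explanation. Finding LAMP-2 with the new antibody confirms it. If the mock has vanished too, look into handling or proteolysis. Disappearance alone does not prove that digestion was complete.

Then compare genotypes using the new antibody. If the bands differ in the mocks and converge after digestion, the difference lies in N-glycosylation. Two empty lanes cannot show that.

If you are limited to GL2A7, try Endo H, for which signal loss was not reported. A larger shift in the knockout would suggest less Golgi processing, although it will not give you the mature protein's core mass.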